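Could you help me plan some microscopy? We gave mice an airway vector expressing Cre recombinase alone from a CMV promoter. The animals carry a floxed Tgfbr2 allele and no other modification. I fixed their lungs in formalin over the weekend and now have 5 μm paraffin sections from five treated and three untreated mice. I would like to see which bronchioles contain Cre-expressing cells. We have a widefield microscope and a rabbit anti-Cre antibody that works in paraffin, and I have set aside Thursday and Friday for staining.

Keep both days, because staining is what these slides need.

I would suggest a different start if your vector or mice made a lot of TagGFP2 or mScarlet. Those proteins can still glow after embedding, so going directly to antibodies may waste time and cook away usable signal. That varies among laboratories, and you would need to confirm it by staining an adjacent section of known positive tissue. Your vector makes only Cre, however, and your mice have no reporter allele. An unstained slide would show just tissue autofluorescence.

On Thursday, do the following.

1. Select slides from every mouse, plus a spare treated slide that will receive no primary antibody.
2. Warm them to about 60°C, remove the paraffin with two xylene baths, and rehydrate through descending ethanols to water.
3. Run heat retrieval in the buffer recommended for your antibody, and let the slides cool.
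4. Permeabilize for ten minutes in PBS with 0.1% Triton X-100, then block for an hour in 5% normal goat serum.
5. Add anti-Cre at its established dilution and leave the slides overnight at 4°C in a humid box.

On Friday, finish and image them.

6. Give them three five-minute PBS washes, followed by an hour in fluorescent goat anti-rabbit antibody, protected from light.
7. Repeat the washes and coverslip with an antifade mountant containing DAPI.
8. Locate bronchioles in the DAPI channel. Choose an antibody-channel exposure that leaves the brightest nuclei unsaturated, and use it throughout.

Look for mainly nuclear staining that is clearly above both the untreated lungs and your secondary-only slide. Be suspicious of objects that shine in both green and red, since they are probably autofluorescent. Then record which bronchioles contain convincing positive cells in each mouse.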